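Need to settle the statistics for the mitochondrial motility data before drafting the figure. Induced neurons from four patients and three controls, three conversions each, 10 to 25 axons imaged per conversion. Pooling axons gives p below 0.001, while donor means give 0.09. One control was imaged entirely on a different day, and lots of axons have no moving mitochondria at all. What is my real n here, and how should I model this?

My n is seven donors, four patients and three controls. The pooled p value treats correlated axons as independent, so I can't use it. The donor-level p of 0.09 is valid and leaves the question open.

I'll fit a mixed model to the counts:

- The response will be moving versus stationary mitochondria per axon, using a beta-binomial to allow for overdispersion. In glmmTMB, that is cbind(moving, stationary) ~ group + (1 | donor/conversion), with family = betabinomial.
- Axons with nothing moving stay in, because they are real observations. I'll check simulated residuals in DHARMa and add zero inflation only if the zeros exceed what the model predicts.
- Default Wald p values are too optimistic with seven donors, so I'll use a parametric bootstrap or a t reference with five degrees of freedom.
- Velocity and run length get separate models on the log scale, using moving mitochondria only, with axon as another random level and Kenward-Roger degrees of freedom.

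If the model won't converge or I only have percentages, I'll average within conversions, then within donors, and use Welch's t test. I'm fixing the primary analysis now, before seeing another p value, and I expect the model to land near the donor-means result. An exact permutation test has only 35 allocations, so it cannot go below about 0.03.

The control imaged separately is completely confounded with its day, and no model can separate the two. I'll keep it in, disclose this and show the estimate without it, alongside the other leave-one-donor-out estimates. If cells remain, the real fix is to reimage it with a patient and another control in one session.

The figure will be a SuperPlot, with faint axons, small conversion means and seven large donor points, marking that control. I'll report the effect size with its 95% confidence interval. Any further effort should go into more donors, since extra axons will add very little power.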